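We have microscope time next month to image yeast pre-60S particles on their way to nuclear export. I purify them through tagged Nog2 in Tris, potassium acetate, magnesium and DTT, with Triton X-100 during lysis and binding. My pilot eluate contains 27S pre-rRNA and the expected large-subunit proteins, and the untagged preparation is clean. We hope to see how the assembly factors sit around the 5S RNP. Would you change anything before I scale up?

I would scale up with the buffer you have. The time to reconsider it is when you need to detect Crm1 on pre-ribosomes, because those associations can disappear in Tris/acetate/magnesium/Triton conditions. Such experiments use phosphate and NaCl with EDTA, fluoride, vanadate and NP-40. Your bait is the assembly factor Nog2, and your question does not depend on retaining an exportin. EDTA would also remove magnesium that supports the RNA folds you want to image.

1. Increase the culture volume and resin together, keeping the pilot's ratio of extract to beads.
2. Work quickly in the cold, with protease and RNase inhibitors, and maintain magnesium through elution.
3. Reduce the detergent in the final washes, since excess Triton can interfere with grid preparation.
4. Recheck the bait, protein pattern and 27S RNA in the larger preparation against the untagged control.
5. Inspect an aliquot by negative staining, because coprecipitation alone does not establish that particles are intact.

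If the particles look complete and well dispersed, freeze grids from fresh eluate.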